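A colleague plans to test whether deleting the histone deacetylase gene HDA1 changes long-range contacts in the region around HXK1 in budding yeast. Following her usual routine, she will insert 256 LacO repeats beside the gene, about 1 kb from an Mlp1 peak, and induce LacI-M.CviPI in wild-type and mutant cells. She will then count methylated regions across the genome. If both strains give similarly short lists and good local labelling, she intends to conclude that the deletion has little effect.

This design leaves few contacts in which to see a loss. In budding yeast, an array within about 3 kb of a pore attachment, marked by Mlp1, finds several-fold to over tenfold fewer distant contacts than one 6–9 kb away. Local labelling looks healthy either way, so two short lists would say little about the deletion. She should use one insertion site in both strains, about 6–9 kb from the nearest peak after checking both sides, and report any change as belonging to that position rather than to HXK1.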